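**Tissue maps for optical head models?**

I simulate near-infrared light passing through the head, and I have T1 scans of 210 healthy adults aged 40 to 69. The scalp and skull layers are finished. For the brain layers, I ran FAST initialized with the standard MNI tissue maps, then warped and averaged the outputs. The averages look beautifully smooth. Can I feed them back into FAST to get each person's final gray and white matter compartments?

Your first pass started from MNI priors, and that is reason to rebuild the averages. Even as mere starting values, those priors can skew FAST, apparently toward excess white matter and too little gray. Everyone gets a similar push, so averaging smooths the noise while retaining the skew. Your simulation could then give some cortex the optical properties of white matter.

Go back to the bias-corrected, extracted brains and segment them in native space with no priors at all. This is the essential change. Save the partial volume maps and look for repeated errors, such as lesions classed as gray matter.

Next, sort people into their forties, fifties and sixties. For each decade, bring the scans to the same gray matter intensity, align them rigidly to MNI so that they keep their size, and take the mean. Register them nonlinearly to that mean and average again, using progressively finer warps, until the root mean square change between templates plateaus. Send each person's partial volume maps through their final transform and average by tissue.

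Now register the appropriate decade's priors to each brain and run:

`fast -a priors_to_native.mat -A csf_prior gm_prior wm_prior -P brain.nii.gz`

Don't drop `-P`. It keeps the priors working in the final classification, and age matching has no established advantage when used for initialization alone.

Before meshing, have some held-out scans labeled manually. For gray and white matter separately, calculate signed volume errors and Dice, which is twice the overlap divided by the sum of the two mask sizes. Do likewise for prior-free and MNI-seeded runs. Gray matter should improve over the prior-free run, while white may not. Without manual labels, you learn only how sensitive the compartments are to the priors. Support is thin at your older ages, and any benefit to the light simulation needs its own check.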